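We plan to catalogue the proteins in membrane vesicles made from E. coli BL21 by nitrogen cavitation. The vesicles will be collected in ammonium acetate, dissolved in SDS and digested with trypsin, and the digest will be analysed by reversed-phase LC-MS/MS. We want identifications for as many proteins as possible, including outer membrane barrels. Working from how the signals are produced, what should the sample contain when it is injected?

Begin with what reaches the emitter. When intact E. coli vesicles are sprayed for native mass spectrometry, proteins have to leave a bilayer inside the instrument, and 5% (v/v) glycerol markedly increases the number detected. Here the vesicles will be dissolved and their proteins cut up beforehand. Every identification will come from peptides eluting in water, acetonitrile and acid. Glycerol in the vial would wash through the column ahead of most of them, so the ordinary cleanup is correct.

Coverage therefore depends on extraction, digestion and peptide recovery, which gives these steps.

1. Dissolve about 50 μg of vesicle protein in 2% SDS with 50 mM triethylammonium bicarbonate, and heat at 95 °C for five minutes. Heating helps unfold the barrels, many of which resist SDS at room temperature.

2. Reduce with 10 mM dithiothreitol for 30 minutes at 56 °C. Cool, then alkylate with 25 mM iodoacetamide for 30 minutes in the dark, so that cysteines have a uniform mass.

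3. Capture the protein on a suspension-trapping column and wash it as the manufacturer directs. This removes SDS, which interferes with digestion and ionization, along with much of the lipid.

4. Digest overnight at 37 °C with 2 μg of trypsin, an enzyme-to-protein ratio of 1:25 by mass.

5. Elute the peptides, dry them, redissolve them in 0.1% trifluoroacetic acid and desalt them on C18.

6. Dry the eluate and take it up in 2% acetonitrile with 0.1% formic acid. Load about 0.5 μg for a nanoflow gradient.

7. Search the spectra against the BL21 proteome and common contaminants, with fixed cysteine carbamidomethylation and a 1% false discovery rate.

Each step serves to deliver clean peptides, and none requires a vesicle to survive. Inject the desalted digest in the normal loading solvent with no added glycerol.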